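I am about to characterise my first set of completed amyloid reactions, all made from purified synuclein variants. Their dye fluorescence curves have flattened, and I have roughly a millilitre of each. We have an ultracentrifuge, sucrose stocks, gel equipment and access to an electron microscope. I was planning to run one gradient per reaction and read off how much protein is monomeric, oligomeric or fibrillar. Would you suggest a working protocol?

Add a pelleting step ahead of each gradient. Otherwise, any dense oligomers that join fibrils in 50% sucrose will be scored as fibrils. Pelleting is insufficient by itself, because its supernatant contains both monomers and oligomers.

1. Resuspend each reaction without sonicating and set some aside.
2. Centrifuge a measured volume at 100,000g for 30 minutes in reaction buffer containing no sucrose.
3. Determine s by densitometry as supernatant concentration over unspun concentration.
4. Load the supernatant at once onto 10–50% sucrose steps and spin at 113,000g for 4 hours. Give unspun reaction, fresh monomer and preformed fibrils their own tubes.
5. Quantify all fractions, including the bottom, correct for volume and check recovery. Find m, the proportion of recovered supernatant protein in the monomer control's zone.
6. Calculate fibril as 1 − s, monomer as s × m and oligomer as s × (1 − m).

Confirm by negative staining that the pellet is fibrillar and the supernatant's deepest fraction is not. Dense oligomers are known mainly from one variant, so test each of yours.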